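How far can a trusted label travel? Botanists recognise root nodules containing helpful bacteria by their pink interiors. Treat chickpeas with the hormone cytokinin, though, and they can produce uninfected imitations that also turn pink, so counting by colour exaggerates infection.

Immunologists use the surface protein NK1.1 to pick out one kind of T cell. In a second mouse strain, for reasons unknown, it is more abundant on another kind. The biology differs, but both labels mislead outside the circumstances in which they were tested.

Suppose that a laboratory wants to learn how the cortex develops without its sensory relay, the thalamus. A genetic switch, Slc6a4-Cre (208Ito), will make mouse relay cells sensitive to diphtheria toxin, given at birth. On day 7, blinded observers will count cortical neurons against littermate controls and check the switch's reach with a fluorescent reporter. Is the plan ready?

Here the label travels across time, and a newborn's marked cells need not match a week-old pup's. Age does what hormone or strain did above. Cortical cells killed outright would be mistaken for cells that need the thalamus.

The plan therefore needs more work. The switch permanently alters DNA, but darkness at the endpoint does not prove that a cell was safe. Cortical layer 6 glows weakly at birth and goes dark by day 7, and toxin removes about half of its main class of neurons, probably directly. Map the reporter on dosing day, taking faint signals seriously. Then stain for dying cells daily, because the wave crests on days 5–6 and is nearly gone a day later.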